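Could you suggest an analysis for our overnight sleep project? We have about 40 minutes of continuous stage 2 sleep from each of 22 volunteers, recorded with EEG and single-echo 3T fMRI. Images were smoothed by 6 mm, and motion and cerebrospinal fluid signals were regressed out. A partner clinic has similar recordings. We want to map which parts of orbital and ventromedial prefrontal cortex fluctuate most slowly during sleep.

Build your plan around signal quality, because a raw map may simply pick out the voxels nearest the sinuses. In smoothed data, poor signal there appears to act as slow noise, lengthening autocorrelation.

Start by calculating each voxel's temporal signal-to-noise ratio (tSNR), its mean before denoising divided by its temporal standard deviation. Compute autocorrelations to 100 seconds, or further if they are still falling, and fit A(t) = a·exp(−bt) + c. The time to reach 0.1 is ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1, which never get there.

The next two steps matter most. Plot decay time against tSNR and regress tSNR out, separately for each clinic. Then correlate the two residual maps. Agreement shows reproducible structure beyond tSNR, although artifacts tied to anatomy can also repeat.

The evidence for this bias is mixed across labs and may not carry over to sleep, so look for a negative slope in your own plot. Repeat with different smoothing and filtering, bearing in mind that high-pass filters also remove slow neural activity.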